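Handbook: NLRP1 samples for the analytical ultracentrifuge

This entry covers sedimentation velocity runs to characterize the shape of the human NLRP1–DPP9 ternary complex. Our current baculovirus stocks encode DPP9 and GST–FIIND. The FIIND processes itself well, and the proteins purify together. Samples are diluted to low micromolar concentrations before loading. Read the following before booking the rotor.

1. Add a virus expressing SUMO fused directly to UPA at residue 1213. The complex requires free UPA, which cleaved FIIND grips too tightly to provide.
2. Purify a parallel batch without that virus. It will also copurify convincingly, but its weak binary complex separates on dilution, making it your control.
3. Check both by SEC–MALS before centrifuging, since labs report mixed outcomes. Proceed if added UPA produces a leading species around 250–265 kDa. A mass near 200 kDa means you would be sedimenting mostly DPP9 dimer.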